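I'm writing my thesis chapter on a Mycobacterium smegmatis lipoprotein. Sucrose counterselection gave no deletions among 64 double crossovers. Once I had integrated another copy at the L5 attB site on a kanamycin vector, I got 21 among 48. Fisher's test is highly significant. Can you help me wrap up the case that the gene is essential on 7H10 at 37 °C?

Hold that claim until you have tried removing the attB copy. Fisher's test shows that recovery changed, which could also happen if a viable null competes badly or dies on sucrose. Such a false alarm has occurred in M. smegmatis, though its frequency is unknown.

1. Take one of your 21 deletants and confirm that its only intact copy is at attB.
2. Electroporate it with an empty hygromycin L5 vector and, separately, the same amount of that vector containing your gene.
3. Plate on 7H10 with hygromycin, without kanamycin, at 37 °C. Wait for small colonies.
4. Find kanamycin-sensitive transformants, and establish by PCR and Southern blot that the empty-vector ones lack the gene entirely.
5. Compare true swaps per microgram.

If both work similarly, the gene is dispensable on that medium and you have your mutant. Passage it without drug, screen for vector loss, then measure growth and complement any phenotype. If only the gene vector works, your claim is well supported. Sequence very rare nulls for suppressors, and use regulated depletion if neither vector works.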